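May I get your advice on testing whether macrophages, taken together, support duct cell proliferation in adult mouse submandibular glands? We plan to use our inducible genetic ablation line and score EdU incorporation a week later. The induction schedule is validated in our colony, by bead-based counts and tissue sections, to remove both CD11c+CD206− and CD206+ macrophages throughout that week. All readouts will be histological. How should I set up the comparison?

The usual first choice is to compare ablated mice with littermate controls, and that is the right design here.

Extra groundwork is needed when someone gives anti-CSF1R and relies on CD206+ cells remaining, either to collect them or to assign an effect to the CD11c+CD206− subset. Because labs see different degrees of CD206+ loss with that antibody, such a project must count both populations on its own regimen first. Your system is already confirmed to remove both, your question concerns macrophages collectively, and you need no surviving cells for sorting.

Give the same inducing treatment to ablation mice and to littermates lacking the ablation allele, balancing sex across groups. Keep the EdU pulse and harvest time identical. Have someone blind to genotype score the fraction of duct cells labelled in systematically sampled fields, and treat each mouse as one replicate. Choose group size with an ordinary power calculation, using the variability of your EdU scores and the smallest difference that matters to you.

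Go ahead with the two-group experiment, and report the result as the effect of overall macrophage ablation.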